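A sparse Golgi-Cox stain can suggest that the metal salts need more warmth to reach the neurons. Yet unfixed, thawed human brain digests itself when warm, probably before the stain gets in, and an ice bath reveals more cells. A specimen that retains working enzymes can change throughout a wait.

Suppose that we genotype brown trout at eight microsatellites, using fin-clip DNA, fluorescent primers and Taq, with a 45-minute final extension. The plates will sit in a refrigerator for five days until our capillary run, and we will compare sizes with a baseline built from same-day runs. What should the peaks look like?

These samples also spend days with an enzyme that nobody has stopped, so the original material may give way to something else.

| Part | Brain | Trout PCR |
|---|---|---|
| Active agent | Tissue enzymes | Probably leftover Taq |
| Opportunity | Warm soak | Five days of storage |
| What dwindles | Stainable neurons | True allele peak |
| Misreading | Poor stain penetration | New allele |

The match fails on temperature, because chilling is insufficient here. Taq normally adds one untemplated A, giving the allele peak, N. Even at 4°C it can apparently add a second base, so N+1 grows and may eventually replace N. Long final extensions encourage this. Susceptible human markers develop an extra peak about a quarter as tall as N in five days, which is grounds for suspecting the trout panel.

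Shorten the extension to what complete tailing requires, and freeze the plates at −20°C straight after cycling. To test the panel, size one aliquot immediately, then refrigerated and frozen portions on day five. If it is susceptible, N+1 should grow only in the refrigerated portion.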